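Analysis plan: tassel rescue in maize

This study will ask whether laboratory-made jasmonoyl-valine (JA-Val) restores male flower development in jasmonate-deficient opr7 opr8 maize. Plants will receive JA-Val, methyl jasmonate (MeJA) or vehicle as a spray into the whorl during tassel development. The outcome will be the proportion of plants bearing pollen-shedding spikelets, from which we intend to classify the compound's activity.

Classification will depend on an additional group receiving the active hormone, jasmonoyl-isoleucine (JA-Ile), with route, vehicle, dose and schedule identical to those for JA-Val. MeJA plants will be housed separately because of volatility and will serve only to show that rescue is possible.

The reason is that MeJA reliably restores fertility to Arabidopsis aos plants while sprayed homemade JA-Ile essentially does not. With MeJA as the sole benchmark, an active conjugate can thus be scored as inactive. This is known for Arabidopsis fertility, and the added group will show whether our maize assay has the same weakness.

We will first compare the JA-Ile group with the MeJA and vehicle groups and determine whether any rescue repeats. Only then will we interpret JA-Val. Tassel extracts will not replace this step, since aos flowers contain sprayed conjugates and their metabolites without regaining fertility.

If JA-Ile rescues reproducibly and JA-Val fails, we will classify JA-Val as less effective under the tested conditions. If both fail, or JA-Ile rescue does not repeat, we will classify a negative JA-Val result as inconclusive.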